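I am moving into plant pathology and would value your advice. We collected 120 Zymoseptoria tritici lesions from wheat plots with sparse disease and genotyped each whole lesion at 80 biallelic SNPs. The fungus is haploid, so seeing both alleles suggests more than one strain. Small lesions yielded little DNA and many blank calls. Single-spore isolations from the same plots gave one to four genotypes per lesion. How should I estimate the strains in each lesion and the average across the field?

You can adapt THE REAL McCOIL's categorical method, provided that strains sharing a lesion are roughly unrelated. The setting that needs most care is maxCOI. It is tempting to enter 20 and trust the data, but when most infections are simple, that can give single-strain samples with no heterozygous calls estimates in the teens. A few such errors noticeably inflate an average near one.

1. Set maxCOI to 4, following your isolations, and choose an M0 no higher than that.
2. List each lesion's fractions of blank, heterozygous and homozygous minor-allele calls. Lesions with many blank or minor-allele calls are most at risk.
3. For an estimate of m strains, average 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. The observed heterozygous fraction should be similar.
4. Repeat with caps of 6 and 10 and different starting values, comparing lesion by lesion. Discount increases in homozygous lesions.

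Isolation can miss strains, so lift the cap if lesions at four are more heterozygous than four strains would explain. This advice rests on malaria simulations, which makes the reruns especially useful for your fungus.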